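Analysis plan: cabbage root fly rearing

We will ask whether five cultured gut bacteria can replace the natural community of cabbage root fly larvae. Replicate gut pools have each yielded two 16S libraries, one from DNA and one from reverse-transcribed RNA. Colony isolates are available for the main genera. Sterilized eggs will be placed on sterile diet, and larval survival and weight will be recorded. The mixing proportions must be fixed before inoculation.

Proportions will come from the DNA libraries. Each strain's share will equal its mean abundance divided by the five-strain total, dispensed from suspensions of equal viable density. Because rRNA per cell varies, RNA could exaggerate or change the leading genus, and wrong ratios alone can make a community harmful.

Evidence for this default is limited and mixed, so we will check dish-level survival and weight against natural-community and germ-free controls. Survival below the germ-free control will count as harm, and our first adjustment will be to reduce the dominant strain.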